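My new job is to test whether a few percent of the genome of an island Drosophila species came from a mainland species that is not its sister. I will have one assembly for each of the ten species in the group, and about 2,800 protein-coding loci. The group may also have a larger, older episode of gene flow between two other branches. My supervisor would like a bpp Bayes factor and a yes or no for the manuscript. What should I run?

Above all, I need to vary both the species set and the gene-flow model, and include a run with all ten species. Using just the donor, the recipient and one relative is tempting. But in single-sequence Drosophila coding data, a weak event can be decisively supported with three species and decisively rejected with the whole clade, for reasons nobody has established. Extra triplets and summary tests won't protect me, since they can all support an event that the full analysis rejects.

1. I'll split the loci at random into two sets of 1,400, and hold the priors constant throughout.
2. On the first set, I'll fit three species, about five, and all ten. The larger sets get fitted with and without the older episode, always keeping the lineages involved. Each ten-species run needs several days, so those go in the queue first.
3. I'll compare Bayes factors for the island event. Above 100 is support, 0.01 or below is rejection, and anything between is inconclusive.
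4. If the verdicts conflict or stay inconclusive, I'll report the event as unresolved. The comparison can't tell me which run is right or why they differ, so even the ten-species run doesn't get a casting vote.
5. If they agree, I'll confirm on the second set and report that verdict, bearing in mind that every run could share a bias.

If it ends unresolved, neither of my follow-ups is a proven fix, so I'll start with the one that needs no new data. Keeping the island fly's closest relatives in, I'll try gene flow on ancestral branches and from an unsampled donor. After that I'll consider several phased individuals per species, especially the island one.

I'll tell my supervisor today that there are three possible answers, and that I'll write "yes" only if support survives every change of species and model.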